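Taken at face value, a negative rate with indomethacin would have me believe that an enzyme runs backwards. Actually, the inhibitor dims the NADPH fluorescence used to follow a slow reaction, and blanks can fade faster than samples.

My other reading concerned fly wings. High TOR growth signalling lowers two markers of the regulator Yorkie, possibly through a cell-death response, although Yorkie's own activity seems intact. By different means, both treatments get at the evidence directly.

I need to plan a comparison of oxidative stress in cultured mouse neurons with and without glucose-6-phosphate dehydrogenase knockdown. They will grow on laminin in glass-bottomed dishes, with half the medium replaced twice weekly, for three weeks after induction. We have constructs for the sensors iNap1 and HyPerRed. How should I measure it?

My treatment could reach my indicators too, and their decline would masquerade as biology. Knockdown might dim HyPerRed, as indomethacin dims NADPH, and I would infer less peroxide. Adding iNap1 is no guarantee, since both might sink like Yorkie's markers.

In fly neurons, lasting redox disruption can switch both sensors off while controls fade less, probably through the imbalance itself. For mouse cells I can only suspect this. From day five, I'll check both groups at every age against sensorless cultures, and titrate an oxidant challenge, which should raise HyPerRed and lower iNap1 excited at 405 nm. I'll compare only ages where all respond, and fix spare dishes at three weeks to stain for 4-hydroxynonenal, a marker of lipid damage.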